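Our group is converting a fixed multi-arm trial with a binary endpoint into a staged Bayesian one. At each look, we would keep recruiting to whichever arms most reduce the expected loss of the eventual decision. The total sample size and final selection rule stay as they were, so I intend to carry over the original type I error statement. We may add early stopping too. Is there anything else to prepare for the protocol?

That statement needs recalculating, since familywise error can climb above target through dropping alone. Your rule can retire an arm for looking convincingly good and still select it later. This freezing of lucky estimates is the probable cause, though it has not been established.

Run null simulations with and without dropping, holding the total constant, to see the increase yourself. Lengthen stage one batch by batch until the dropping version meets your error target, and confirm power under the alternative. Fix that first-stage size before searching for a stopping threshold, then report error from independent simulations.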